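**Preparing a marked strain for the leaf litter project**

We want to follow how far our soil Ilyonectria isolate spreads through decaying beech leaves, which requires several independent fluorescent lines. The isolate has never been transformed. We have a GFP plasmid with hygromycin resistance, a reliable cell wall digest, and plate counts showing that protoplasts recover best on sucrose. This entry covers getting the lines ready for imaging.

1. Make both STC (sugar, Tris, calcium buffer) and 40% PEG4000 with 200 g/L mannitol. In Ilyonectria, sorbitol or sucrose can yield tens of times fewer transformants, or none, leaving nothing to image.
2. Warm to dissolve and watch for crystals, because this is near saturation.
3. Apply the sucrose counts only to plating, since the best recovery sugar may nearly fail during transformation.
4. Before booking the microscope, cross all three sugars with 20%, 40% and 60% PEG in triplicate and choose by transformant count. The evidence for mannitol covers few isolates.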